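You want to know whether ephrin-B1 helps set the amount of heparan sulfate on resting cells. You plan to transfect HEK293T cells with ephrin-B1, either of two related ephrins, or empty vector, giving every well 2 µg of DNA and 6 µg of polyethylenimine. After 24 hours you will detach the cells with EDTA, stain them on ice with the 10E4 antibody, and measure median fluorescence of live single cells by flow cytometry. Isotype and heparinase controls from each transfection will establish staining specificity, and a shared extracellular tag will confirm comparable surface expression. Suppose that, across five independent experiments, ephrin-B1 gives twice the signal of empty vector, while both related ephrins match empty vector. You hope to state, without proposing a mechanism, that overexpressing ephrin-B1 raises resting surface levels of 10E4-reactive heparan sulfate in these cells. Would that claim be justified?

A doubling across five independent experiments is unlikely to be noise, and the isotype and heparinase controls tie it to heparan sulfate. EDTA spares the core proteins that trypsin would cut, staining on ice limits uptake, and live gating removes sticky dead cells. The 10E4 signal depends on sulfation as well as amount, but my wording already allows for that. The two related ephrins, equally expressed, argue against a general effect of loading the membrane with protein.

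The word I have not yet supported is "resting". Polyethylenimine is a polycation, and its DNA complexes enter cells largely by binding heparan sulfate proteoglycans and being internalised with them. For most readouts that is incidental, but here the delivery reagent acts on the very molecule I am measuring. Only 24 hours after adding 6 µg, surface heparan sulfate could still be depleted, or masked from the antibody by bound polymer.

Does giving every well the same dose cancel this? It does only if ephrin-B1 has no influence on the disturbance or the recovery. Suppose untouched cells would read 100, and transfection lowers them to 40. If ephrin-B1 slows that uptake or speeds replacement, its cells might read 80, while the other ephrins stay at 40. I would see a reproducible, specific, heparinase-sensitive doubling even if ephrin-B1 did nothing in an undisturbed cell. Every one of my controls has been transfected, so none reveals where the resting level lies. I do not know that the disturbance lasts 24 hours, but I have no grounds for assuming it has gone.

As it stands, I can say only that ephrin-B1 raises 10E4 staining relative to empty vector a day after polyethylenimine transfection. I will add untransfected cells to show whether that baseline is depressed, and compare induced with uninduced cells in a stable inducible line, long clear of any transfection reagent. The increase may well hold there, but I will leave "resting" out of the claim until it does.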